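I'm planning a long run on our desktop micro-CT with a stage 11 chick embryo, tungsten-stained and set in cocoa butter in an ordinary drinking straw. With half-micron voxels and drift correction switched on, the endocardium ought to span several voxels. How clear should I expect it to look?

It may be fainter, softer and more collapsed than the voxel size suggests. My straw is unshielded, and source heat is the probable culprit in such losses. Drift correction won't undo tissue bending.

I should do better with three layers of aluminised Mylar, about 120 μm overall, though I still expect shrinkage and a collapsed lumen. I'll check sharpness and signal on two spares, one wrapped first and one bare first. Unless bare is just as good both ways, I'll wrap, set the exposure through the film and keep the correction on.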